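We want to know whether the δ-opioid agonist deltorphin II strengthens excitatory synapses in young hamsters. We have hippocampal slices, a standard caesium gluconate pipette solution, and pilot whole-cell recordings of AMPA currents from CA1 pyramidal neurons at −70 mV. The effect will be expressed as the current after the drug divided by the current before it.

Write the current as A + Bu, where B is the maximal calcium-permeable component, u its fraction free of polyamine block, and A the remainder. δ agonists apparently raise u, independently of GABA-A inhibition. But dialysis removes polyamines, pushing u toward one beforehand. The largest possible drug ratio, (A + B)/(A + Bu), then approaches one too.

Therefore, put 100 µM spermine in the pipette, even at −70 mV. Evidence is mixed and mostly from mice, so alternate hamster cells with and without spermine, comparing growth from break-in and drug responses.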